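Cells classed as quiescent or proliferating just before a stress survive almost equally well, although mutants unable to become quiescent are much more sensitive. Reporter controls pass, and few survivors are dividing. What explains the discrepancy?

Most likely, what protects cells is becoming quiescent after the stress begins. Cells classed as proliferating can still arrest in time, so their starting state predicts little, whereas the mutants keep cycling into damage. If 80% convert and survive as well as already quiescent cells, only a fifth of the true gap shows. That also fits few survivors dividing, though arrest could simply be a consequence of injury.

The main alternative is that the mutated gene supports survival separately, for example through repair or stress responses. It is also possible that only a deeply quiescent subset is protected and gets diluted in your quiescent class.

To distinguish these, follow individual cells through the stress, recording prior time in quiescence, time of arrest and fate. Analyze already quiescent, converting and persistently cycling lineages separately. My explanation predicts that the first two survive better than the third. Cells that die before they can convert exaggerate this difference, so also classify living cells at a fixed time and compare only later survival. If imaging is impractical, sample a time course with absolute live counts.

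Then impose a reversible arrest on the mutants by a route that bypasses their defect. Rescue supports a protective role for arrest, while no rescue suggests they need the wider quiescence program or another function of the gene. Blocking entry only after stress onset, using inducible depletion, would test the timing directly.

Score regrowth after recovery too, and try a shorter, harsher stress. An advantage for already quiescent cells may appear when the others have no time to respond.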